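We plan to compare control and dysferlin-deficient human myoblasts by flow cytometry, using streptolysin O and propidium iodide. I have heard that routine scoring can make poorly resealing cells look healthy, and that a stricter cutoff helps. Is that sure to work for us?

No, but it is the first adjustment to try if your dim peak moves. In mouse fibroblasts, a cutoff between the peaks counts right-shifted dim cells as repaired, though they have likely sealed only partway. Experience differs from lab to lab, so look for this in your myoblasts.

Run untreated cells and three or four doses, since one mild dose can hide a difference. Overlay the histograms, then score each at the valley and at the untreated population's upper edge. Change cutoffs only if the stricter one reproducibly reveals a difference the valley misses.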